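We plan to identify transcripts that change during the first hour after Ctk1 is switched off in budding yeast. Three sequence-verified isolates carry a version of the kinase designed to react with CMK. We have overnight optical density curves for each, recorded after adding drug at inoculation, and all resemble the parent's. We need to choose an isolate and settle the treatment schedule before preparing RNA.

The RNA experiment requires a kinase that stays inhibited until harvest. Overnight curves cannot establish this, because cells in liquid can begin recovering from CMK within about one cell cycle.

1. Prepare YPD agar with 10 µM CMK by diluting a 10 mM DMSO stock 1:1,000 into cooled agar. Make 0.1% DMSO plates too. Inhibition can persist for days on agar, probably because a few cells share a large drug supply.

2. Equalize the densities of the isolates, their parent and a CTK1 deletion strain. Spot threefold dilutions on both media, continuing down to single colonies. The deletion shows what full inhibition should look like.

3. Photograph a set at 30°C daily for two to three days, and keep another at 16°C until its controls form colonies. Ctk1 is nonessential, so expect smaller colonies, most clearly in the cold.

4. Score colony size and the last dilution that grows. Choose an isolate that is healthy on DMSO and resembles the deletion on CMK, provided the parent is unaffected. Judge each against its own DMSO spots, since the mutations alone may weaken Ctk1. Titrate the drug in agar if the choice is unclear.

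5. Give that isolate 20 µM CMK in log phase. Immunoblot substrate phosphorylation before dosing, at 15 minutes and at intervals through 90 minutes. The early sample confirms inhibition, and the rest reveal how long it lasts. Do this yourself, because findings vary between labs and cover few kinases.

6. If phosphorylation returns within the hour, try redosing every 20–30 minutes and repeat the blot. Support for this schedule is only qualitative.

7. Collect RNA within the verified window, including an identically dosed parent and matched DMSO additions. Otherwise, a transcript that rebounds as Ctk1 activity returns could be mistaken for one that adapts to its absence.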